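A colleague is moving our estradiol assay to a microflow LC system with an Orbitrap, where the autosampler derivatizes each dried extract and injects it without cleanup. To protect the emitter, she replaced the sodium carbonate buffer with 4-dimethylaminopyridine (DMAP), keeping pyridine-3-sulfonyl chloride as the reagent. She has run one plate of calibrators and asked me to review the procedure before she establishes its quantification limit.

I recommend replacing DMAP with quinuclidine free base in acetonitrile, which should match carbonate's yield. Expect DMAP to give less than half as much product with her reagent, more than doubling the quantification limit at constant noise. Even dansyl chloride would lose about a third. DMAP does suit the activated aryl fluoride MPDNP-F, so each reagent needs its own choice of base. The evidence is limited, so she should derivatize equal estradiol amounts with quinuclidine and carbonate, desalt both identically, and compare absolute areas, since internal standard ratios hide losses.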